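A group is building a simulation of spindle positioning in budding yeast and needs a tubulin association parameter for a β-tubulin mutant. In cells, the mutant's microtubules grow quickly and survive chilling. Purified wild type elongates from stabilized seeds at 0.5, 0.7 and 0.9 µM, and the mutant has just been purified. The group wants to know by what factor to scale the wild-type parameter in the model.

Take the factor from a pure-mutant dilution series running from 0.9 µM down to about 0.1 µM. The reason lies in how growth arises.

An end gains subunits in proportion to free tubulin and loses them at a roughly constant rate, giving v = kC − b. Loaded tubulin approximates C only while little assembles elsewhere. An assembly-favoring mutant may nucleate throughout the solution at standard loadings, yet grow cleanly at a third of them, where wild type cannot.

Since dv/dC = k, the usable ranges need not overlap. Fit several concentrations for each protein, repeat independently, and scale the apparent on-rate by k(mutant)/k(wild type).

If no dilution works, compare 1:1 blends with wild type at totals of 0.5, 0.7 and 0.9 µM. An inert mutant would leave at most 0.45 µM active tubulin, so run that much wild type alone. If it fails while the blends grow, the mutant contributes.

Blending has little evidence behind it and cannot supply the pure mutant's parameter, because effects need not scale linearly. In that event, simulate the blend or leave the parameter undetermined.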